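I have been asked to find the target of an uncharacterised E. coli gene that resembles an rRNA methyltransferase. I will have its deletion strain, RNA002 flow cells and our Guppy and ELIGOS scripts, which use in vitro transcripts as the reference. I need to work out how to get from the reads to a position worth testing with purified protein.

Ordinarily I would look for known modifications missing from the deletion's calls, but that could nominate sites that are still methylated. Even normal cells, in one strain at least, yield no calls for m6A1618, m4Cm1402 or the three m5Cs with these scripts. That varies from lab to lab, so I need our parent run identically.

I will subsample every parent replicate to the deletion's depth, requiring 20 reads, and test each against the transcripts. Other absences stay unresolved, but sites always called in the parent, unexplained by neighbours within 10 nucleotides and missing from the deletion go forward to independent testing.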